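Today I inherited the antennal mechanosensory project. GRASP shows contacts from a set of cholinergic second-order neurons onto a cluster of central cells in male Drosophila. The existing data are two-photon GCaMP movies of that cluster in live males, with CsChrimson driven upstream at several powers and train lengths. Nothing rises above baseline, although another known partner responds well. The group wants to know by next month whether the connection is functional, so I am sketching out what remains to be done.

What catches my eye is that the light was varied repeatedly while the bath never changed. An intact brain can inhibit a cell enough to erase its whole calcium response. The responding partner tells me that CsChrimson works, but that cell may be under much less inhibition. Another pulse pattern would leave me with the same doubt, so my effort should go into disinhibition.

I will focus on the dendrites at the contact and score axons separately, because a recovered signal may be convincing only near the input. Each fly first gets a run in carbogenated saline, with four 5 s trains, 20 s apart, of 10 ms red pulses at 40 Hz.

Then comes the key step. I will soak the brain for 15 minutes in 150 µM picrotoxin, against GABA-A receptors and glutamate-gated chloride channels, plus 50 µM CGP54626, against GABA-B receptors, and rerun the trains in that bath. A cholinergic input should still transmit. I will also test 300 µM picrotoxin with the same CGP54626. The recipe rests on one connection, so I should not assume the lower dose is enough.

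The drugs will stir up activity whether or not these cells are connected. I need males without retinal or without the driver in the same solutions, plus males lacking the contact if any exist. Events must be time-locked to count. I will keep mating history uniform and recheck the known partner.

For analysis, ΔF/F is (F − F0)/F0, where F0 is the mean from 10 s to 0.2 s before the light. I will integrate from onset until 1 s past offset, relative to the last second before onset. Trials get averaged per fly, with 10-20 flies per group, for Holm-corrected Mann-Whitney tests.

If only the experimental males respond in the drugs, I can report a functional pathway suppressed under our conditions, with the saline traces beside it. I could not claim monosynaptic transmission, a site of inhibition or gating by internal state. If nothing appears, the question stays open.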